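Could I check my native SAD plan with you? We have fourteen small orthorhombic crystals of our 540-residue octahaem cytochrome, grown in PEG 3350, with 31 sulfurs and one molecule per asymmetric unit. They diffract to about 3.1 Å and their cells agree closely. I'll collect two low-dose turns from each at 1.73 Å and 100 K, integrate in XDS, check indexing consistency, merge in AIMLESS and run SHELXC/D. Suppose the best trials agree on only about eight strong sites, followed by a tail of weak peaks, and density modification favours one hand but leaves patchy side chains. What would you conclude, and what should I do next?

Those eight sites would almost certainly be your haem irons. At 1.73 Å you are just on the high-energy side of the iron K edge, near 1.74 Å, where each iron contributes roughly four anomalous electrons against about 0.7 for sulfur. Since the contributions add as squares, eight irons supply around nine tenths of the anomalous scattering power, even alongside 31 sulfurs. You would effectively be doing iron SAD, and the sulfurs would not be expected to stand clear of the noise in SHELXD at this resolution. The tail probably mixes a few real ones with spurious peaks.

Poor merging seems a less likely explanation, given the closely matching cells and your indexing check. Radiation damage could weaken the sulfur sites, but low doses at 100 K limit it, and you do not need it to explain this pattern. A false substructure is also unlikely when independent trials converge on the number of haems and density modification prefers one hand. Patchy side chains are ordinary for initial SAD phases at 3.1 Å, particularly with no second copy to average.

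The real risk is treating a solved substructure as a failure, then spending crystals or forcing a search for 31 sites that fills the model with noise. Labelling the strong sites as sulfur would also give the refinement the wrong scattering factors. I am confident about the iron assignment, though less sure how much will build automatically.

Collect as planned, then refine the eight sites as iron in Phaser, letting log-likelihood-gradient completion add whichever sulfurs the data support. Repeat density modification and look for flat haem density around each iron, with neighbouring irons typically 9 to 13 Å apart. If that appears, place the haems, use their attachment motifs to anchor the sequence, and feed the growing model back into phasing until the side chains improve.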